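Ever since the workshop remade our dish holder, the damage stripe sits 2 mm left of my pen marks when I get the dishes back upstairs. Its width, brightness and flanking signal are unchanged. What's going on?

Most likely the new holder seats the dish 2 mm off its old position relative to the beam or shield. Unchanged width, brightness and flanking signal suggest the exposure itself is fine.

1. The recess or locating stop may have moved. Measure from it to the slit or mounting points with calipers and compare with the old holder or drawing. The workshop can move the stop or add a shim.
2. Your marking reference may have moved. If you draw against a holder edge or scribed line, check that it still matches the slit, and rescribe it if not.
3. The recess may be oversized, letting the dish slide to one side as you load it. Check for play and add a spring clip or spacer.

To tell these apart, tape radiochromic film inside an empty dish, mark it as usual and expose it. Look before unloading, comparing the stripe with your pen marks and the holder's reference line. Repeat twice with fresh film, reseating each time. A constant offset means geometry, while a variable one means play.

If it is constant, simply marking the true position is enough. Add an orientation mark on the dish base, since lids rotate.

Your existing dishes should be usable. Measure distances from the stained stripe's edge, use matching positions in shams, and recheck any fields you chose by the pen marks.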